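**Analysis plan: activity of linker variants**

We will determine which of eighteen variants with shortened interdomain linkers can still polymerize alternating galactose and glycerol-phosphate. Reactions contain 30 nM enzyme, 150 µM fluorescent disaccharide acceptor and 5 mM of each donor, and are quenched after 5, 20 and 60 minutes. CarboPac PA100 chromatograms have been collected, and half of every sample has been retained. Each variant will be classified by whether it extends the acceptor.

A tally of late peaks would misclassify slow variants as dead. On short chains, the earlier elution caused by galactose offsets the later elution caused by glycerol-phosphate, so products with five or more repeats may barely move despite their added charge.

The primary readout will therefore be 25% polyacrylamide gel electrophoresis. We will first verify that short standards, made by alternating single transfers, separate from the acceptor. Samples will be loaded in an equal volume of 2 M sucrose, with unreacted acceptor on every gel and with wild-type, no-enzyme, no-acceptor and single-donor controls. Gels will be imaged for fluorescence and then stained with Alcian blue and silver. Fluorescence is the less established readout, so we will check it against the standards.

A variant will be classified as active if it yields an acceptor-dependent ladder or smear distinct from both acceptor and single-transfer product. Doubtful variants will be incubated overnight with a hundredfold donor excess and examined for late-eluting polymer. An unchanged chromatogram alone will never justify an inactive call.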